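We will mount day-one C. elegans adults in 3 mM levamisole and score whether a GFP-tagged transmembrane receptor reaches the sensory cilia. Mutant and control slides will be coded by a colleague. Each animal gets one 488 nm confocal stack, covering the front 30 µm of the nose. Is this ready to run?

Scoring bias is the obvious concern, and the coded slides deal with it.

The draft keeps specimens alive to read an anchored label, and such labels often tolerate destructive treatments that remove interference. In adult worms, brief 95°C water fixation nearly eliminates gut autofluorescence while generally sparing membrane-anchored reporters.

That might well work in this strain. However, the intestine begins behind the pharynx, far outside your field, so darkening it couldn't change a single score. Go ahead as drafted.

1. Mount the coded animals live in 3 mM levamisole.
2. Image the nose at 488 nm, using identical settings for both genotypes.
3. Score each animal for receptor in the cilia, then decode the slides and compare the groups.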